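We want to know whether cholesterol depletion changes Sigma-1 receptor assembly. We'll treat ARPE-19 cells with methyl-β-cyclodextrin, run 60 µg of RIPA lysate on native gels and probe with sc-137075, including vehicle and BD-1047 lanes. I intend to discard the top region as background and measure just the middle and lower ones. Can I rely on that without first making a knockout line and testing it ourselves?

Yes. Your cells, buffer, load and antibody are the very conditions under which the top region is known to persist in knockouts. Counting it would exaggerate assembly, however clean the antibody looks on SDS-PAGE.

Use the BD-1047 lanes (2 µM, three hours) to place your boxes: signal leaves the lower, protomer region (P) and enters the middle, oligomer region (O). Without a knockout lane, describe those assignments as provisional. Then calculate O/(O+P) for each lane from an unsaturated image, and compare this fraction of extracted receptor between depleted and control cells.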